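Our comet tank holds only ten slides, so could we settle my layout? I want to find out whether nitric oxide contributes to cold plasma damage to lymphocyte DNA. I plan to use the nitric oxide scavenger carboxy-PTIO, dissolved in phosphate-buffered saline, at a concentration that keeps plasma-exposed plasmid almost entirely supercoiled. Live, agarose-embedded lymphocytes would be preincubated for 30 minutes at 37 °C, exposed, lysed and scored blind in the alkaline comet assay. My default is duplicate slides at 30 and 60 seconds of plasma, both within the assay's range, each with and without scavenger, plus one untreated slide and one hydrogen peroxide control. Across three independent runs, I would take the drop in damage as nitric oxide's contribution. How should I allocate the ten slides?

Your layout works if carboxy-PTIO changes the comets only by removing nitric oxide. Its saline vehicle should be harmless, and both exposures are within range, so neither needs extra slides.

The scavenger itself, however, is a redox-active radical that will spend 30 minutes with living cells at 37 °C. It can consume cellular reductants, and it converts nitric oxide into nitrogen dioxide, an oxidant. It might therefore alter DNA damage without any plasma, which a plasmid with no metabolism cannot reveal. Results differ between labs, with the scavenger alone damaging DNA in some cells and assays but appearing harmless or protective in others. Added damage could hide real protection, and none of your current slides would show it. You need a scavenger-only condition.

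The plasmid result raises another concern. Plasma generates hydroxyl radicals and other oxidants that nick DNA, whereas nitric oxide itself does so poorly. Almost complete protection could reflect a dominant role for products such as peroxynitrite, but it could easily mean that this concentration intercepts other radicals too. A drop in damage would then overstate nitric oxide's contribution. Your peroxide control can probe this if you pair it with a slide containing scavenger, since peroxide damage should be largely independent of nitric oxide. Protection there would point to broader activity, although its absence would not exclude scavenging of plasma radicals outside the cells.

Making room means giving up either duplicates or one exposure time. A second time resolves neither ambiguity, so I would keep only 60 seconds, which should give the larger signal while staying in range.

In each of your three runs, use two untreated slides, two with scavenger alone, two with 60 seconds of plasma, two with plasma plus scavenger, one with peroxide and one with peroxide plus scavenger, all incubated for the same time. Compare the plasma-induced increase over each matching baseline, treating the run as the replicate. Report any reduction as carboxy-PTIO-sensitive damage, which would support a role for nitric oxide if the scavenger leaves baseline and peroxide damage unchanged, but would not measure its share.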